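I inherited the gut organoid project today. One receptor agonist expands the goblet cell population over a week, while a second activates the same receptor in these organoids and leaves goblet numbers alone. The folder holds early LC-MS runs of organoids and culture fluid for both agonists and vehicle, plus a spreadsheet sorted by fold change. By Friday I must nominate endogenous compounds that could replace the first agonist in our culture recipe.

I need to re-sort this, because a huge change shared by both agonists says little about goblet cells. My best candidates separate the effective agonist from both controls, with the other agonist resembling vehicle. Falls count too, since organoids could be releasing the very compound I want. Dilution could keep it out of the fluid's peak table, so I'll integrate the raw traces by mass and retention time without a cutoff. Anything rising outside moves up, and anything undetectable stays listed. A fall hardly proves export or activity, so I'll test each exact nominee across doses.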